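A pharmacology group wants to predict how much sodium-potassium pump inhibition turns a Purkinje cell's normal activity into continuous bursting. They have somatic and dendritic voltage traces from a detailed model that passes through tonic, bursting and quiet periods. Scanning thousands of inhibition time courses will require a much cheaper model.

These traces arise from two spike generators joined by a resistive cable. The soma fires tonically while potassium current restrains the excitable dendrites. When that restraint fails, dendritic calcium spikes produce bursts. The predicted inhibition threshold therefore depends on coupling as well as on the pump.

1. Axial conductance is proportional to r²/l, so parallel branches of similar length combine into radius √(Σrᵢ²). Assign the weighted length Σ(lᵢrᵢ)/Σrᵢ. Make three successive cylinders this way, retaining the soma.
2. Averaging lengths shortens the tree. Somatic activity can then probably overcome the restraint at once, erasing tonic firing before any drug is applied. In neocortical pyramidal models, shortening can erase bursting instead.
3. Additional load does not replace lost distance. A cylinder has axial resistance 4RₐL/(πd²), for resistivity Rₐ, length L and diameter d, so one long, thin compartment can restore separation. Insert it next to the soma with active and passive dendritic properties, starting at L = 400 µm and d = 3 µm. It and its dendritic neighbor take smooth-dendrite capacitance, and the other two take spiny-dendrite capacitance.
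4. Membrane totals scale with area, so define C = original dendritic area/reduced dendritic area. Multiply dendritic capacitance and channel, pump and exchanger densities by C. Multiply calcium shell depth likewise to preserve concentration changes.
5. Because coupling depends on Rₐ, tune L at your own value against all three phases, updating C. This matters most. Lengthen if bursts begin immediately. If they disappear, search both ways, since the cable could be too short or too long.
6. Faster extracellular potassium accumulation also curtails tonic firing. Divide its coefficient by C, then fit tonic duration.

The construction has only qualitative support from a single model. Confirm that increasing pump block drives both versions into continuous bursting and then depolarization block, and check predicted thresholds in the detailed version.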